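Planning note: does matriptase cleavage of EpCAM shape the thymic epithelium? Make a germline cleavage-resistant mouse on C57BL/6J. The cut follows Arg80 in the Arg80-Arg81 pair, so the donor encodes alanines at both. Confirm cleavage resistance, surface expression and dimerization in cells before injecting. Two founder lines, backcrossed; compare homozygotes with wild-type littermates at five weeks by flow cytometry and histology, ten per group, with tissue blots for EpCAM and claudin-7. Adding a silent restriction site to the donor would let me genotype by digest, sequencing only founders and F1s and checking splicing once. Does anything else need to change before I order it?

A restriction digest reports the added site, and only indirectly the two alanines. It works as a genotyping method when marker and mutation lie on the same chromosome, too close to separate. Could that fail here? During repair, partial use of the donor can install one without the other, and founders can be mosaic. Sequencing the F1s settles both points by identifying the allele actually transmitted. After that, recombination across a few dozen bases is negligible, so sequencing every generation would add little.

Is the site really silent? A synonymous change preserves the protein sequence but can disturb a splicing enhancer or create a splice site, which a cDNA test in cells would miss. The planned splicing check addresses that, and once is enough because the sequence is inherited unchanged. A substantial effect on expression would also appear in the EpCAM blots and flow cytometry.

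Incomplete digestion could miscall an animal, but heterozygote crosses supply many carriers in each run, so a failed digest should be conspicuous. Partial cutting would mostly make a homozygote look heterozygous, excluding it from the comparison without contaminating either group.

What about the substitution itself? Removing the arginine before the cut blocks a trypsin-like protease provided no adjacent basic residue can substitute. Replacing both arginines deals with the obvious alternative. But is that alternative actually used, and what does removing it cost? Nothing in the plan shows cutting after Arg81, and each extra substitution is another chance to lose a function that cultured cells do not test. Those considerations raise the question without answering it. The answer available from mouse work is that the double-alanine protein can reach the surface and dimerize normally, yet leave animals nearly null-like, with many dead before weaning. A lone glutamine at position 80 can suppress most cleavage with much milder disease. The evidence is thin on why, including whether the number or the identity of the substitutions matters.

That is too large a risk for an experiment read at five weeks. Redesign the donor as R80Q with Arg81 unchanged, include the silent site, and genotype by digest after sequencing the F1s. Check the ratio of cleaved to intact EpCAM in tissue, and examine the gut alongside the thymus, since even this allele can cause illness that might affect the thymus indirectly.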